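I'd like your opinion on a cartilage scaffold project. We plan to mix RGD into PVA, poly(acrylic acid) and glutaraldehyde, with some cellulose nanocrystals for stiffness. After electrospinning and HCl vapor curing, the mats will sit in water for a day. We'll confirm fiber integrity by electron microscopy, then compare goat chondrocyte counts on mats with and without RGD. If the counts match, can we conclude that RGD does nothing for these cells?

Soaking in water and inspecting the fibers is standard, but it doesn't establish that any RGD remains. In the same formulation without cellulose, blended peptide leaches over a day from intact-looking fibers, and cells clump or detach. Matching counts could simply mean that your RGD had gone.

In that formulation, NaOH keeps the peptide in place and improves adhesion. With your filler, both the loss and the remedy need checking.

Move freshly cured mats directly into 1 M NaOH for 12 hours at room temperature, including some without RGD. Run both kinds through water in parallel, then wash all four groups with medium to the same stable, normal pH. Follow release from spare mats containing labeled RGD.

Give the chondrocytes a few hours to attach, and shake at 50 rpm for 10 minutes before counting, because unshaken wells can mask a difference. An equal improvement on NaOH-treated plain mats points to a surface effect. If RGD plus NaOH outperforms both those mats and the water-soaked RGD mats, adopt that preparation for your comparison.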